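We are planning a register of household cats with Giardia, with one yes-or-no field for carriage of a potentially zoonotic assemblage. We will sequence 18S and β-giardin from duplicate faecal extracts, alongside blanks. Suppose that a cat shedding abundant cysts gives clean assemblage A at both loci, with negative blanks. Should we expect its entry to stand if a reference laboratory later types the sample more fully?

You are relying on related tests backing each other up, and those can share an error. A PCR band and its sequence, for instance, can both credit a bacterium with a gene that is really only trace DNA in the sample.

To matter, though, the common error must be capable of changing your answer. These two Giardia assays often both miss B, probably because they amplify other assemblages in preference. That undermines a "no" based on matching cat-adapted sequences. Your cat may well have unseen B too, but it has A, and two concordant loci suffice to show that an assemblage is present. A alone and A with B produce the same entry.

Expect it to stand. Enter "yes" on those two sequences, with no further typing for that cat.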